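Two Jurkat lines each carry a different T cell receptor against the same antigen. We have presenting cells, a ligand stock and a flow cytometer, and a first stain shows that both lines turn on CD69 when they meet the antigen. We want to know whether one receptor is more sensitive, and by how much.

Start with how the signal forms. Receptor signalling drives CD69 accumulation towards a ceiling. As a rough model, write the response above background as R = M(1 − exp(−kt)), where M is the ceiling, t is time and k depends on receptor and dose.

When kt is small, R is approximately Mkt and reflects signalling. When kt is large, R approaches M whatever the receptor. Overnight culture can therefore hide even a tenfold sensitivity gap at a given dose.

So stop the cocultures at about 4 hours. Use lines matched for surface CD3 and ligand binding, and titrate the ligand in triplicate. Include vehicle, receptor-negative cells and a 4-hour anti-CD3 control, which should match between lines. Measure CD69 intensity and percentage positive on live Jurkat cells. At a shared response level, calculate:

Sensitivity gap = weaker receptor's dose ÷ stronger receptor's dose.

Evidence for exactly 4 hours is limited. Pilot 2, 4, 6 and 20 hours, and choose a time when the stronger line is above background and still rising.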